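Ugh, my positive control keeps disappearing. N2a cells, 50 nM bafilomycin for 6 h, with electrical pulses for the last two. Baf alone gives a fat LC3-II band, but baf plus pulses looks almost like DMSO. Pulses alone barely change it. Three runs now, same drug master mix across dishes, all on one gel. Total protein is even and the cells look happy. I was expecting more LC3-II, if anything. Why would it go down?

Electrical stimulation can largely erase bafilomycin's LC3-II buildup, though the mechanism is unsettled. Four hours' worth should already have accumulated, so slower autophagosome formation alone is unlikely. I'd suspect, in order:

1. The block is lifting, perhaps because lysosomes reacidify. If you change medium for pulsing, keep bafilomycin in it. Electrode products could also damage the drug, so try pre-pulsed drug medium on unpulsed cells. If it fails, use charge-balanced pulses or agar bridges.
2. Pulses trigger calcium-dependent release of the backed-up vesicles. Blot the medium's 100,000 g pellet for LC3 and p62, with an LDH assay for leakage.

Next run, add a 4 h bafilomycin harvest to confirm a real fall. As pulsing ends, harvest the rest and stain spare dishes with LysoTracker. Returning signal means the block lifted, while no signal plus extracellular LC3 favours release. If neither fits, lyse directly in SDS buffer to exclude poor extraction.

Meanwhile, don't call protein loss in these dishes autophagy-independent. Try more bafilomycin, lysosomal protease inhibitors or ATG7 knockdown, validating each during pulsing.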